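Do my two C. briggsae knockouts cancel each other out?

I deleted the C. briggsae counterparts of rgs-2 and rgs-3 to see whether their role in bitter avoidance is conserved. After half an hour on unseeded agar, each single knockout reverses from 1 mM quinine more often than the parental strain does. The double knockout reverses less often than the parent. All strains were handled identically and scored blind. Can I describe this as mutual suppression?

Best answer: Not yet, because identical waits can catch strains at different stages of the same change. In C. elegans, these mutants look defective soon after leaving food and later become hypersensitive. Singles get there in roughly 30 minutes, whereas the double takes 45–60. Your double could likewise change direction if you waited.

Test all four strains at 10, 30, 45 and 60 minutes off food, with separate animals for each wait. Include buffer, 1 mM quinine to detect hypersensitivity and 10 mM to detect response failure. Put the drop ahead of a forward-moving worm and count reversals within four seconds of contact. Use at least 40 worms per condition over three days, which resolves only differences of around 20 percentage points.

For each dose, plot the mutant's responding fraction minus the parent's fraction at that same time, since the parent's avoidance may fall as well. Test for a genotype-by-time interaction, and judge suppression from the whole curves.

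The timings rest on limited C. elegans evidence, so keep going past an hour if your double is still climbing.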